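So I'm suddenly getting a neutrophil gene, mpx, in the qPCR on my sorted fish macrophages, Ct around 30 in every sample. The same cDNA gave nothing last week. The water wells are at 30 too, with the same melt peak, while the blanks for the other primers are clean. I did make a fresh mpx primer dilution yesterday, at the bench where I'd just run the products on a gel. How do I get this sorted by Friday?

Your fresh primer dilution almost certainly picked up mpx amplicon at the gel bench. That explains the uniform Ct, matching melt peak and clean blanks for other primers.

- Today, bin the dilution and the water used for it. Wipe a separate bench and racks with fresh 10% bleach, then water. Order replacement primers now, since you probably opened the stock there too.
- Make a new dilution with unopened water, filter tips and pipettes that never handle PCR products. Run three water blanks and a whole-larva cDNA positive.
- If the blanks are clean, rerun your samples with a reference gene. Otherwise, switch to the replacement primers and fresh master mix.

Your cDNA is probably fine, so there's no need to sort again. Just keep it closed until the blanks pass.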